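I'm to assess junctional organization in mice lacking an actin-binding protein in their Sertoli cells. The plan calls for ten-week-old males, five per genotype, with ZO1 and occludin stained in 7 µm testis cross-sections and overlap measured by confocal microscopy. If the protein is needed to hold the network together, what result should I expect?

I'd be measuring where things are and concluding that they're complete. Measures like that run optimistic, because defective structures still register. Antiviral particle counts can look fine in weak batches, probably because particles missing their protective RNA count just the same.

For me, a junction fragment would register just like a piece of continuous mesh, since either makes a basal dot or arc when sliced across. I could easily get normal overlap and discard a correct hypothesis.

Colocalization in sections can't establish even grossly intact organization, then. I'll stain whole tubules from one testis for ZO1 and collect face-on confocal stacks, excluding the opposite wall so that it can't fill in gaps. I'll sample several regions per mouse and believe any breaks only if littermate networks come through connected.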